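An important factor can seem trivial when you add it to something that already has it.

An enzyme made in bacteria may emerge carrying activating phosphates, probably put there by bacterial kinases. Adding a kinase then does little, until those phosphates have been stripped off to give a true baseline.

Certain snail neurons that respond in isolation hardly change voltage in intact ganglia when given nitric oxide, probably because the surrounding tissue already provides a saturating amount. They respond again once the tissue's synthesis is inhibited.

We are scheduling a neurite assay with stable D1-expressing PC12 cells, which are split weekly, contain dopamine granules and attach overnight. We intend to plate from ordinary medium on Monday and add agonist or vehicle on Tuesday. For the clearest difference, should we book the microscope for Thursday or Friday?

| Case | Addition | Existing supply |
|---|---|---|
| Enzyme | Kinase | Phosphates acquired in bacteria |
| Ganglion | Nitric oxide | Tissue's nitric oxide |
| PC12 | Agonist | Cells' dopamine |

Neither day gives a clean comparison yet. Even stably selected D1 cells grow neurites without agonist, probably because of their own dopamine. Waiting lets the controls grow too, so the effect stays understated.

Phosphate can be stripped once, but living cells keep making dopamine, so suppression must be continuous. Expand the cells in 10 µM haloperidol to block D1, and keep it in Monday's plating medium. On Tuesday, wash thoroughly and add agonist or vehicle, each with 10 µM reserpine to deplete dopamine. Leave that in until imaging on either day, 48–72 hours later.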